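Cones of actin travel along bundles of fruit fly sperm, normally wrapping each sperm in its own membrane. In a mutant, the cones can move normally while the wrapping fails, so watching them overstates success.

Likewise, pancreatic precursors grown from stem cells can display both standard identity markers yet yield few insulin-making cells, possibly because their patterning has shifted towards intestine. In each case, a visible sign survives the failure of the job it represents.

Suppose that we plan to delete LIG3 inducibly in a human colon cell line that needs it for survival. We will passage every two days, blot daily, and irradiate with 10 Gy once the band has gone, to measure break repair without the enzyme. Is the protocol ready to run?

Here the band, like the cones and identity markers, vouches for work that it never tests. It could exaggerate the remaining ligase function and delay irradiation until the cells are dying. In chicken DT40 cells, extract activity can collapse by days 2 to 3 with the band still present. The reason is unknown and findings vary between labs, so treat this as a suspicion in human cells, and check first.

1. Collect induced and control cells daily, and score apoptosis.
2. Incubate 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended linear plasmid for one hour at 25°C. Measure joining on a gel.
3. Test specificity with ligase-deficient extracts. In DT40 this reaction mainly reports LIG3, although LIG1 and LIG4 support cellular repair, but human extracts may differ.
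4. Irradiate after activity reaches its minimum and before apoptosis climbs, even if the band remains.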